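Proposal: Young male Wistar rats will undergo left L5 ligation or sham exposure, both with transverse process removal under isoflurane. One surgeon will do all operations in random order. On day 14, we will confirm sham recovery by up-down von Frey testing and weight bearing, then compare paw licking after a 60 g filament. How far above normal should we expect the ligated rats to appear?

Review: Surgical variation is the usual worry, but one surgeon working in random order should favour neither group. My concern is that "normal" is defined by animals that have had a substantial intervention. When a reference moves the outcome in the same direction as the treatment, subtraction removes part of the real effect. An antiviral coating can look useless beside bare steel, because during long wet contact the steel itself can reduce recoverable virus.

Your shams lose bone and have a nerve exposed. If they still overreact at 60 g, the ligated rats will appear closer to normal than they are, and a yes-or-no test near threshold won't warn you.

Two weeks after this sham operation, rats can have normal thresholds and weight bearing yet remain hyperalgesic in the operated-side paw. Laboratories disagree on this, so check yours against age-matched naive rats. Before surgery and on day 14, apply filaments from about 0.008 to 100 g, five times each, scoring from 0 for no response to 4 for licking or biting. Take the area between the curve and a score of 1.2, from each paw's preoperative threshold to the strongest filament. Call the shams recovered only if the confidence interval for their change in area, minus the naive change, excludes a meaningful excess.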